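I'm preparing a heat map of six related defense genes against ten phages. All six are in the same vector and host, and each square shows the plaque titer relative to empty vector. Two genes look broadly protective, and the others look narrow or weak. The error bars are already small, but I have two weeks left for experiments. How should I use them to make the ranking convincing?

The natural first move is another round of plating, but that would only sharpen a possibly biased measurement. A gene can cut the progeny from each infection severalfold while nearly every plaque still appears. Over successive cycles in liquid, that cut compounds into a large difference in titer. Spend your time measuring multiplication for all sixty pairs, with particular care for the blank squares.

1. Run a time course for each phage on the empty-vector strain. Start around three hours and find a dose and duration giving at least hundredfold amplification before the titer levels off. Later sampling lets inhibited phage catch up.
2. Grow all seven strains to matching exponential densities under identical induction. Verify that no gene slows growth, since that alone can depress yield.
3. Give each culture the same dose, starting from 0.001 to 0.01 phage per cell. Dose cell-free medium too, as the input sample.
4. Shake for the chosen time, remove the cells, and count phage on a single permissive, undefended host so that defense cannot act twice.
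5. Work out R as final titer divided by input titer. Plot log10(R for empty vector / R for the gene), with means and uncertainties from at least three biological replicates.

If the control hardly amplifies, redo that test. Otherwise, an R around one or lower shows no net replication, and a higher R that stays reproducibly under the control shows partial defense. Compare genes mainly within a phage, since cycle times vary and residual input caps the measurable effect.

Show the two heat maps together, and reserve "no defense detected" for squares negative in both. Your large plating reductions remain valid. Liquid's advantage in effect size and reproducibility is documented for just one abortive-infection family in enteric bacteria, so your genes might perform better on agar. The paired maps will tell you.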